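A protein chemist naturally assumes that an assay which detects added peptide will also detect peptide released by bacteria. Yet with leaky E. coli grown in reactors, acid extraction can miss nearly all the product, probably because it is wrapped in membrane vesicles. The added standard, being free, behaves perfectly.

The general difficulty is that success with an exposed target says little about an enclosed one.

**Worked case**

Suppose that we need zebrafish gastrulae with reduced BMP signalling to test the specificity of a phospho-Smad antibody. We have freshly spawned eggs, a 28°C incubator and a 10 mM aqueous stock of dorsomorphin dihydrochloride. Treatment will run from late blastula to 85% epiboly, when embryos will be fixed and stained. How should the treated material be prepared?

This control relies on a dissolved agent reaching enclosed cells, and an enclosure can leave its contents largely untouched by the surrounding solution. The chorion may shelter the embryo from inhibitor much as vesicles are thought to shelter peptide from acid. Genuine staining would then persist, and a good antibody might be rejected.

The chemist can dissolve membranes in detergent, but living embryos need gentler unwrapping. Remove their chorions before dosing. One laboratory reports that this salt is much less effective with chorions on, although the mechanism is untested.

At about 3 hours, place treatment and control embryos in 0.5 mg/mL pronase until the first chorions collapse. Wash three times in E3 medium and keep them submerged on agarose. At 4–4.3 hours, transfer about thirty into 5 mL of E3 with 5 μL of stock, giving 10 μM, and give controls water. Confirm moderate dorsalization in siblings before judging the antibody.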